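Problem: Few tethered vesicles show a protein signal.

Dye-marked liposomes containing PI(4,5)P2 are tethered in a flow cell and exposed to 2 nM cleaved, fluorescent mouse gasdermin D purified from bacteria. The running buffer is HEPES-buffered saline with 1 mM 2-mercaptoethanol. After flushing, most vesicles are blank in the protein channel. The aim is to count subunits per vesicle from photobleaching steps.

Collecting more traces is the usual response, but it samples only protein that stayed attached. Millimolar reductant can suppress that attachment at nanomolar gasdermin D concentrations. Leave out the mercaptoethanol, including carryover from stocks, and do not substitute DTT or TCEP. Before counting steps, compare protein spots per area with and without reductant at equal vesicle coverage. This check matters because findings differ among labs. Before trying to protect the cysteines, test for S-acylation by hydroxylamine-dependent thiol capture, since bacterial protein may already carry it.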